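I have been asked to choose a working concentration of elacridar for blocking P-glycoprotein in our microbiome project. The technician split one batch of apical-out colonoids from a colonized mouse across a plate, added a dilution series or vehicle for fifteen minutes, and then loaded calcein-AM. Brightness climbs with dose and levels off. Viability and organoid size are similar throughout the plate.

Before fitting anything, I should consider whether brightness tracks pumping here. It can fail when cultures have different histories, such as germ-free and colonized origins, because microbes can induce the esterases that generate calcein as well as the pump. It also fails when the pump empties into an enclosed lumen.

These wells all contain the same apical-out batch. They started with the same esterase capacity, and fifteen minutes is too brief for meaningful induction. Their pumps face the medium, so expelled dye leaves the structure. Whatever colonization did to this mouse is shared by every well. This is an ordinary acute inhibitor test, and I can read more fluorescence as less efflux.

I will subtract background, average the organoid intensities within each well, and express each well relative to vehicle. Then I will fit a four-parameter logistic curve against log concentration and choose the lowest dose on the upper plateau. That will be our working concentration for this line under these loading conditions.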